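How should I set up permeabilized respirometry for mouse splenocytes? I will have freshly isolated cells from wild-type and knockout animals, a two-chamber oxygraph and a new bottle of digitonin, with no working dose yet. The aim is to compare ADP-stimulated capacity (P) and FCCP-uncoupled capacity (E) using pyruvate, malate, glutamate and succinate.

**Best answer:** One dose has to serve two successive measurements here. Whenever that is so, tuning for the first alone can sacrifice the second, and nothing in the tuning curve need warn you.

Your digitonin must admit ADP for P while sparing E. The customary approach is to add it stepwise with rotenone, succinate and ADP until respiration peaks. In human PBMCs, that gives a biphasic curve and an excessive dose, after which E comes out below P. The mechanism is unknown, so for splenocytes this is only a suspicion. If it holds, you would underestimate E, and a genotype more sensitive to detergent could seem to have a respiratory defect.

Use titration only to bracket doses below the peak, then try about five in separate full runs on wild-type cells. The human optimum, usually 3–6 µg/million cells, is a rough guide. Add digitonin with pyruvate and malate, wait about 15 minutes, and add ADP, glutamate and succinate for P. Titrate FCCP for E, and subtract the rate left after rotenone and antimycin A from both.

Look for the window where P is no longer limited by access and E hasn't begun to fall. In healthy human PBMCs, that means E ≈ P with both high. Splenocytes may have real excess capacity, so don't add detergent merely to close the gap.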